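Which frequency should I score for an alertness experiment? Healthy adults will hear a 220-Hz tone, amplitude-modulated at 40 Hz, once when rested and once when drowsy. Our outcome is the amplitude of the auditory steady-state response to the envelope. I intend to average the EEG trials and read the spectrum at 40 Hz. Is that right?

Your outcome is the envelope response, and that sits at the modulation rate. The choice of frequencies gets more involved when you want to detect phase locking to the tone's spectral components. There, on limited evidence with this tone, a healthy listener occasionally passes at the 260-Hz sideband but not at the carrier, so both deserve testing.

Those responses are a different measure, and including them would not answer your question about envelope amplitude. Use the same averaging procedure in both sessions and score at 40 Hz as you intended.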